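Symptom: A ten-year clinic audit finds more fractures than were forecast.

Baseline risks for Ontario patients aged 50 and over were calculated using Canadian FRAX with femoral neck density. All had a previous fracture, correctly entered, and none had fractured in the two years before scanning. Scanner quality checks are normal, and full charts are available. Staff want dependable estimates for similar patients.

Likely cause: FRAX ignores the site and number of earlier fractures, and so underpredicts for certain histories.

Fix: Review clinical low-trauma fractures, excluding skull, neck, hands, ankles and feet. After two or more, multiply major osteoporotic probability by 1.3 and hip probability by 1.7. After a solitary clinical vertebral fracture, apply only the 1.3. Leave other solitary fractures, hip included, unchanged. Classify risk afterwards. These factors lack outside validation, so check that observed incidence, allowing for competing deaths, matches the adjusted predictions in each group.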